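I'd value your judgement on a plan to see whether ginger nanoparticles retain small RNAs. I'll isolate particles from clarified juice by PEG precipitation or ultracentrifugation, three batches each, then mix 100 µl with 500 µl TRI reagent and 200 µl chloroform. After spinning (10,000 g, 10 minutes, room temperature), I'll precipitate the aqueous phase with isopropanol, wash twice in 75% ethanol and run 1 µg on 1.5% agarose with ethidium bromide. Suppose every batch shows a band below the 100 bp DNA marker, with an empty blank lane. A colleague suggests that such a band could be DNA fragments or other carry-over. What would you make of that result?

My first question is whether this extraction suits ginger. Acid guanidinium and phenol extraction was developed on animal cells and tissues. It relies on the mixture staying acidic, so that DNA leaves the aqueous phase, and on little else precipitating with the RNA. Rhizome contains starch and phenolics, but clarification removes most starch granules, and 100 µl of particle suspension should not overwhelm the buffering of 500 µl of reagent. Remaining polysaccharide, phenolics or PEG could distort the pellet or the absorbance reading, but they are poor candidates for a distinct ethidium-stained band.

DNA deserves more thought, since ethidium certainly stains it, and a room-temperature spin can let a little through. To explain the band, though, I would need roughly tens of nanograms or more per lane, nearly all cut very short, surviving an extraction that selects against it after both isolation methods. Trace contamination is plausible, but RNA is much the likelier main constituent. The empty blank cannot settle this, although it excludes reagent contamination if it went through the extraction.

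I would also be careful about what the size tells me. A 1.5% gel with a DNA ladder cannot distinguish microRNAs from transfer RNAs or fragments of longer RNAs, and recovery with particles does not establish that the RNA is inside them. That limits the wording of the claim without undermining this first screen.

I would read the result as good evidence that both preparations retain short RNA, and I would go ahead. To answer your colleague, split an extract into untreated, RNase A and RNase-free DNase I portions. I expect the band to vanish with RNase and survive DNase. If you later want to claim encapsulation, treat intact particles with RNase with and without detergent, and use a denaturing polyacrylamide gel if exact sizes matter.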